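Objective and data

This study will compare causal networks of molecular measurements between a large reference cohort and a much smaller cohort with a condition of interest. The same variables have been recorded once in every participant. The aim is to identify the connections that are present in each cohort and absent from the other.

Resampling will be chosen according to the direction of each comparison. Reference-only edges will be ranked by their frequency across networks fitted to full-size reference bootstraps, minus their frequency across full-size condition bootstraps. We will avoid downsampling here because, although it reduces false differences from unequal power, it usually sacrifices more true signal.

Condition-only edges will be ranked by their condition bootstrap frequency, minus their frequency across reference subsamples drawn without replacement at the condition cohort's size. Matching in this direction preserves the smaller cohort's power and typically equals or improves AUROC.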